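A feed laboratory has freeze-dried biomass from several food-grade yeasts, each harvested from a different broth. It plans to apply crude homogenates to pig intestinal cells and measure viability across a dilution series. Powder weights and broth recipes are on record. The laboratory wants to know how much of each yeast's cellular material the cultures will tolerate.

Drying a cell paste removes water but leaves the broth's nonvolatile solutes. If each gram of powder comes with v millilitres of broth containing s grams of solute per millilitre, it carries vs grams of residue. Both quantities vary between harvests. Dilution lowers residue and biomass together, so direct titration cannot distinguish their effects.

Whole cells sediment, whereas solutes do not. If a spin leaves a fraction f of the liquid behind, two washes ideally leave vsf² of the residue. Disruption ends this opportunity by mixing cell contents with those solutes.

It follows that the powder should be suspended at 10% w/v in isotonic medium, gently pelleted and washed again. Only then should it be returned to volume, bead-homogenised cold and lightly clarified. Compare it with unwashed homogenate and saved washes at equal starting-powder doses for the full exposure, rewashing if the last wash is toxic.

This reasoning extends limited evidence from microalgae, where the harmful material remains unidentified. Dried yeast can leak on rehydration, so measure protein in both fractions before crediting better survival to residue removal.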